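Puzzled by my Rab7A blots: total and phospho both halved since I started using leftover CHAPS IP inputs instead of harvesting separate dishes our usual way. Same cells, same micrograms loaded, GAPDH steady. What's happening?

Most likely the CHAPS buffer is extracting less Rab7A than your usual lysis does. Going from 1% Triton X-100 to 0.3% CHAPS can easily halve recovery. Rab7A is prenylated and much of it sits on late endosomes and lysosomes, so anything incompletely solubilised is lost in the clearing spin. GAPDH is cytosolic and comes out regardless, which is why loading looks even. Total and phospho falling together also suggests lower recovery, as dephosphorylation would preferentially reduce the phospho signal.

To check, split one dish's cells between the two buffers and spin as usual. Dissolve each pellet in SDS sample buffer, then run equivalent proportions of supernatant and pellet. Blot for Rab7A and, if you have it, LAMP1. Extra Rab7A in the CHAPS pellet would settle it. If fresh CHAPS lysate looks normal, suspect the handling of the leftovers, such as preclearing on beads or spinning again after thawing, and put your inputs into sample buffer straight away.

For quantifying Rab7A, I'd return to your usual harvest or, to save dishes, take a little CHAPS lysate into SDS before the spin. Keep a cleared input too, as that shows what the IP actually saw. If you need more Rab7A in the IP, try about 1% CHAPS, more buffer per dish and 30 minutes of mixing in the cold, or 1% Triton if the interaction tolerates it. If the IPs are for LRRK1 kinase assays, though, use 0.3% CHAPS and check activity side by side before changing it, since Triton can leave LRRK1 much less active even when the pull-down looks normal.

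Your existing phospho-to-total ratios may well be usable within the CHAPS set, but don't pool them with the older samples, since the two methods may recover different pools of Rab7A.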